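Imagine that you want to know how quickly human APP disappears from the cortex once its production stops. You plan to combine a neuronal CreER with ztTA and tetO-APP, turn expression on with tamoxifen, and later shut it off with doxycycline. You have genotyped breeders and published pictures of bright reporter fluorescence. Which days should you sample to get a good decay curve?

Before choosing days, secure something that can decay. In this combination, expect ztTA to supply no detectable human APP. A strong promoter and a bright reporter cannot guarantee that every step works in another cross. Build the mice with ROSA-LNL-tTA, which should double or triple total APP. That advice has only one laboratory behind it, so check about four animals two weeks after induction, without doxycycline. Run a human-specific 6E10 blot alongside uninduced triples and a positive lysate. Design your time course once you see the induced band.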